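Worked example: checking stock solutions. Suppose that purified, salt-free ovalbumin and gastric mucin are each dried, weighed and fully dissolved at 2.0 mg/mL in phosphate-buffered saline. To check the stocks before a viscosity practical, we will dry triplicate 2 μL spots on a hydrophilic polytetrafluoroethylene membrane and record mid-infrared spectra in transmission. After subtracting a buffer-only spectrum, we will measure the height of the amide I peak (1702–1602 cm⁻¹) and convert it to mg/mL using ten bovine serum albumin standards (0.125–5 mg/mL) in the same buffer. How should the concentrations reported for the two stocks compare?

Amide I absorption comes mainly from the carbonyl stretch of peptide bonds, so the assay approximately counts amide groups in the dried spot. An albumin calibration converts that count into total mass correctly only when the sample has a similar number of amides per milligram.

Differences in size, amino acid composition and folding are a modest concern. Most polypeptides average about 110 daltons per residue regardless of chain length. Secondary structure changes the band's shape and therefore its height, but the resulting bias is likely to be roughly 10 to 20%. Ovalbumin, which carries only a few percent carbohydrate, should consequently behave much like the standards.

Gastric mucin differs far more, because roughly 70 to 80% of its dry mass is carbohydrate. The balance counts all of that sugar, whereas its strongest absorption lies around 1000 to 1150 cm⁻¹, outside the measured window. A 2.0 mg/mL stock therefore contains only about 0.4 to 0.6 mg/mL of polypeptide. The sugars are not entirely silent, since N-acetylglucosamine, N-acetylgalactosamine and sialic acid carry amide groups that absorb in the same region. However, these supply only about one amide per 200 to 300 daltons, and galactose and fucose supply none, so they make up only part of the shortfall. Subtracting the buffer spectrum does nothing to correct this.

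Ovalbumin should thus read close to 2.0 mg/mL, while mucin should read substantially lower, at a rough estimate around 1 mg/mL, depending on its glycosylation and purity. Both stocks are nevertheless correctly prepared. The mucin should not be concentrated to match the readings, since that would distort the viscosity comparison. Its concentration should be taken from the dry weight, or checked against weighed standards of the same mucin.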